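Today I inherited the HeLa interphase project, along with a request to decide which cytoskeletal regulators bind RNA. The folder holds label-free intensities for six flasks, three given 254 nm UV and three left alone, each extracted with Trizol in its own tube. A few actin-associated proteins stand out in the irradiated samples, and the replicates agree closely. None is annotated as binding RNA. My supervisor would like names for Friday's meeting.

What would these proteins do if they never touched RNA? They could still rise, because crosslinked material brings additional uncrosslinked protein to the interphase. My control tubes lacked that material, so close agreement may just reflect a repeatable bias. Friday's slide has to say "UV-enriched candidates."

I need both populations to share one extraction. I'll label by SILAC, irradiate one population, and pool equal amounts before lysis, then precipitate the complexes selectively from a chloroform emulsion with lithium chloride in isopropanol. With CL as the irradiated intensity and nCL as the control, bound over free is (CL − nCL)/(2 × nCL). Even threefold enrichment would mean only half the recovered protein is bound. I'll prioritize abundant proteins scoring at least 1.

Then I need to see attached RNA. Before proteolysis, I'll immunoblot equal portions with and without RNase, checking nucleolin, β-tubulin, unirradiated material, and an RNA stain alongside. I'll call a protein a binder only if RNase strengthens its normal-mass band. Anything else stays unresolved until I test it another way in cells.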